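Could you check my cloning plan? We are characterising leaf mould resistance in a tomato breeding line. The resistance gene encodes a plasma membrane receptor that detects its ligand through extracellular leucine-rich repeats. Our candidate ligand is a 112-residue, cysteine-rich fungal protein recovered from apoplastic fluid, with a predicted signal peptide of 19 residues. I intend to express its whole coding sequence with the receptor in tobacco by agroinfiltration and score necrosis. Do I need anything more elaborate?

Go ahead with the whole coding sequence. Extra constructs are needed when the resistance protein sits inside the cell. There, people remove the signal peptide to keep the candidate in the cytoplasm, and a prediction that runs too far can take away residues needed for recognition. Such work calls for the full-length protein and several staggered deletions.

Your receptor detects its ligand outside the cell. The candidate has to be secreted to reach it, so you keep a functional signal peptide and have no deletion boundary to choose.

Amplify the spliced sequence from the native start codon through the stop codon, clone it into your usual binary vector, and verify the insert. On each leaf, infiltrate the candidate with the receptor, each partner with empty vector, and a known recognised pair. Repeat this on independent plants.

Reproducible necrosis that requires both partners is evidence of recognition. If only the positive control responds, retest in resistant and susceptible tomato lines before drawing a conclusion, since tobacco can miss a weak response.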